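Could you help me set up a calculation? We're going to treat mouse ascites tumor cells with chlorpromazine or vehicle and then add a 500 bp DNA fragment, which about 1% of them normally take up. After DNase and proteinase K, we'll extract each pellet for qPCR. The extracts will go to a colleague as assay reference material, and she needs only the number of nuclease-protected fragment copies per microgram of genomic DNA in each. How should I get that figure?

Your colleague needs the total in each extract, and that is exactly what bulk qPCR measures. When few tumor cells take up DNA, some inhibitors raise the signal, which causes trouble if you use it to identify those cells' entry route. Her figure is the same whichever cells held the fragment and however it arrived, so use the ordinary assay.

1. Digest the washed cells at 37°C with 10 μg/ml DNase and 10 mM MgCl2 for 10 minutes, then with 20 μg/ml proteinase K for 30 minutes. Wash twice after each digestion.
2. Extract the DNA and amplify the fragment and a genomic reference, with your usual replicates and blanks.
3. Read fragment copies from a dilution series of the purified fragment, and genomic mass from a dilution series of DNA from the same cells.
4. Correct for dilution and divide copies by micrograms of genomic DNA.

If the chlorpromazine extract contains more fragment than the vehicle extract, that higher value is the one she needs. Label each tube with its measured value and send it.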